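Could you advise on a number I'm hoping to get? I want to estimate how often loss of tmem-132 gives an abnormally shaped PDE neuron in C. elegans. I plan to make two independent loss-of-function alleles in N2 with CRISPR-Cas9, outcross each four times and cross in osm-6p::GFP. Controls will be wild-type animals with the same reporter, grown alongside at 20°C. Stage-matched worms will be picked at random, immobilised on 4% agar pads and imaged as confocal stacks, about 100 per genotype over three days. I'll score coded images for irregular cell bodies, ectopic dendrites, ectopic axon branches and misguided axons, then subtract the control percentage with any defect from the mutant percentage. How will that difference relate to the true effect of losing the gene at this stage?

The main thing that could inflate your difference is an unrelated mutation affecting PDE shape. Four outcrosses remove roughly 94% of unlinked variants, though linked ones persist more readily. To mislead you, a surviving variant would have to affect this neuron appreciably and be present in both independently made lines. That is unlikely with a shared N2 background, so agreement between the alleles would largely settle it.

The reporter, mounting and normal variation may also produce some abnormalities, but your matched controls measure that baseline. Subtraction does overlook animals that would have been abnormal anyway. However, with 5% of controls and 35% of mutants affected, for example, the difference is 30 points, while the rate among otherwise normal animals is about 32%. That gap matters only if control defects are common.

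Your difference should therefore be a sound, essentially unbiased estimate of how much losing tmem-132 raises the frequency of visible PDE defects at this stage and temperature. With 100 animals per genotype, expect a 95% interval of roughly 10 percentage points either way. Report each allele separately alongside the control percentage, and go ahead as planned.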